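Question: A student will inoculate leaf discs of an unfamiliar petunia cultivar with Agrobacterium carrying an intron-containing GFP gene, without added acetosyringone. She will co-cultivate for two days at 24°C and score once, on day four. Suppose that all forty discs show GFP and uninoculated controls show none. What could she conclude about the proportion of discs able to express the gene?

Model answer: An untested plant is being judged once on a standard schedule, which can hide slow responders among the negatives. This happens with Impatiens walleriana bud clusters, which seem almost untransformable after two or three days of co-culture but respond after six or seven, with nearly dry filter paper limiting bacterial growth.

Such an undercount needs some explants to have been scored negative, and here there are none. Extra time could not raise forty out of forty. She can conclude that all the tested discs express GFP under these conditions, report the proportion as measured, and keep her two-day co-culture.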